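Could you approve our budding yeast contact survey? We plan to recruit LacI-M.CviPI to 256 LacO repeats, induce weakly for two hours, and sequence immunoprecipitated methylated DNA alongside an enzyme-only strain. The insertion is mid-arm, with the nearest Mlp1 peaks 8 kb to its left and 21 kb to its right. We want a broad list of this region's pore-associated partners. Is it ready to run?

Free enzyme will mark open chromatin everywhere, but your enzyme-only strain accounts for that.

What I would check is whether a probe that must meet its targets sits beside a fixed attachment. A short tether probably limits how much space it visits, and so how many encounters it records. In this assay, an array within about 3 kb of a pore attachment site finds several-fold to over tenfold fewer distant partners than one 6–9 kb away.

That loss needs a nearby anchor, however, and you have none on either side. Your closest Mlp1 peak is 8 kb off, within the 7–9 kb working range for broad discovery.

Go ahead with the insertion as designed. Count reads per nucleosome-depleted region, call gains over the control at log2 fold change above 0.7 and adjusted P below 0.05, and list those beyond 30 kb or on other chromosomes as long-distance partners.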